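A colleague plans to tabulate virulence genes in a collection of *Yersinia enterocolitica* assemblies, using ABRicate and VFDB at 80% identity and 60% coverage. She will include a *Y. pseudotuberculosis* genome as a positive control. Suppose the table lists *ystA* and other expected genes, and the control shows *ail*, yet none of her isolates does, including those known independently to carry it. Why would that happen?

She would be seeing an established failure of this screen. In biotypes 2/3, 4 and 5, with one database version and those settings, *ail* drops out of whole collections while other genes are reported normally. In practice the *Y. pseudotuberculosis* gene still turns up, so her control offers no protection.

The reason is unsettled. The database reference may be too distant from the *Y. enterocolitica* gene to clear the cutoffs, or something may go wrong in indexing, naming or output handling. A known carrier showing *ystA* without *ail* exposes the failure but cannot distinguish these explanations.

She can proceed without knowing which applies. Annotation with Bakta 1.10.1, followed by a script to extract *ail*, retrieves the overlooked carriers. Until then, her blanks should read "not detected by the screen; carriage undetermined." Any future screen-only pipeline must first find the gene in confirmed carriers from each of her lineages, and not in a non-carrier. For this collection, she should annotate every assembly and report those calls with versions, settings and control outcomes.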